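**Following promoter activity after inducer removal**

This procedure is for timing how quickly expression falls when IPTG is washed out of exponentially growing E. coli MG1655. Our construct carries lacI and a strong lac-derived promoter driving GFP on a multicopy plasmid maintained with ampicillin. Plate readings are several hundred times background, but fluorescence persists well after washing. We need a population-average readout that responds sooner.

Most people would first add the intermediate ssrA degradation tag AAV, and that is appropriate here. AAV can extinguish single-copy chromosomal reporters, for which ASV is the better start, particularly with tag-sensitive mNeonGreen. This construct is bright, plasmid-borne GFP, the setting behind most published half-lives.

1. Add AAV to GFP and keep the untagged plasmid as a control, so that degradation can be distinguished from dilution. MG1655 supplies the required ClpXP protease.
2. Read both strains against nonfluorescent cells, because tagging costs some brightness. Plenty should remain.
3. Measure turnover yourself, since laboratories do not all see the same rates. Confirm sensitivity to chloramphenicol and spectinomycin, add both to halt translation, and record every ten minutes for three hours.
4. Remove background and normalize to optical density, then find when tagged divided by untagged signal reaches half its initial value. The ratio helps cancel changes common to both strains.
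5. Confirm that a known shutoff produces a decline under your growth conditions, then proceed with the washout experiments.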